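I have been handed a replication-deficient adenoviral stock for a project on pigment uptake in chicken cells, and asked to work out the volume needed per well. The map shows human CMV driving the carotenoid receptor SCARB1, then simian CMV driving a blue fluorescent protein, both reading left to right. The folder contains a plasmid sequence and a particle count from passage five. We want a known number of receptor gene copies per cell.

That count comes from whichever genomes prevailed during amplification. These promoters can recombine even at roughly 61% identity, so my receptor gene could have been mostly gone by passage three, with fluorescence preserved. The evidence is narrow, so I need my own measurement. I will determine receptor/backbone ratios by qPCR, divide the purified virus's ratio by the plasmid's, and multiply the particle count by that fraction. If much has gone, I will rebuild with CMV plus EF1α and retest, since I need an unrelated promoter to remove the shared sequence.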